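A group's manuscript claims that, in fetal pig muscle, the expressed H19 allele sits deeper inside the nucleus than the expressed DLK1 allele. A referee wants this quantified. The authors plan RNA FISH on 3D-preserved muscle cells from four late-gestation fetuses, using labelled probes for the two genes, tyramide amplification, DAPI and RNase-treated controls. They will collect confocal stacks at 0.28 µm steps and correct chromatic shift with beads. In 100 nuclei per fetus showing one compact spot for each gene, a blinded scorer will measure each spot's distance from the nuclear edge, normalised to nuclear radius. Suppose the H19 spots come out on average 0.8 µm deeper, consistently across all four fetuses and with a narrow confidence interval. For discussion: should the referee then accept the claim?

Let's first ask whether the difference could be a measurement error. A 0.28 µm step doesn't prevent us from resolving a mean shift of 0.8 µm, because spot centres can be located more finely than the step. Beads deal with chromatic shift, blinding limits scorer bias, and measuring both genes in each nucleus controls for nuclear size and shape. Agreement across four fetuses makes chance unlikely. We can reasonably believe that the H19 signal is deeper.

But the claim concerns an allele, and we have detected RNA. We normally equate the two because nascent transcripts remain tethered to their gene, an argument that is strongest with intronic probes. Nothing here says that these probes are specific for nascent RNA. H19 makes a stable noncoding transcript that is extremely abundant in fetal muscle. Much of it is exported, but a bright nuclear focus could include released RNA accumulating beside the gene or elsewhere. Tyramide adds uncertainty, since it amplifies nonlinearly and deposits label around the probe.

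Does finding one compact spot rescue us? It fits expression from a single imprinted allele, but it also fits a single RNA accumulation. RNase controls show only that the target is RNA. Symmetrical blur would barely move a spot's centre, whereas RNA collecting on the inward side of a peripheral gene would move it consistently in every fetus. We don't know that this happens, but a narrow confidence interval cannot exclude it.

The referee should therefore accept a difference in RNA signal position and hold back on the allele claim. Would adding a DNA probe be enough? It would show us both copies of each gene, but we would still need to know which one is expressed. A spot touching one copy can tell us that. A spot lying away from both cannot, because the nearest copy need not be its source. Coincidence has to be established before we use the RNA as a tag.

How often it fails is beyond anything we can infer from the design. Limited experimental evidence from fetal pig muscle indicates that most single H19 spots lie away from both loci, whereas DLK1 spots stay near their gene. That finding is specific to this tissue, and it does not tell us whether the displaced RNA lies deeper.

We would ask for sequential RNA and DNA FISH for both genes in cells from each fetus, reporting the distance from every spot to its nearest locus against a preset cutoff of about 1 µm. Depth should be measured from the DNA signals, and only with a tag that consistently adjoins its locus. If H19 fails that test, the authors need another validated allele tag, and until then their claim must be limited to the position of the RNA.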